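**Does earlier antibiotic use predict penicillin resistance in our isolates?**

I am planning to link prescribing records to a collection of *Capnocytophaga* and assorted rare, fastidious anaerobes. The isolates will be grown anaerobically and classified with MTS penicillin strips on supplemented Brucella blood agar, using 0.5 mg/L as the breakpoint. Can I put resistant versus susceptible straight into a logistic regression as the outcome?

Fix the outcome variable first. Across organisms like yours, strips overlook about half of the penicillin resistance that agar dilution identifies. Your susceptible group will probably contain resistant isolates, which can distort the association with prescribing. The shortfall differs by genus, and no overall correction can tell you which patients are misclassified.

Retest every strip-susceptible isolate by agar dilution at the same 0.5 mg/L breakpoint, whatever the patient's prescribing history. Checking only resistant isolates would uncover none of the misses. Move the newly resistant isolates into the resistant group, and fit your regression to those revised categories.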